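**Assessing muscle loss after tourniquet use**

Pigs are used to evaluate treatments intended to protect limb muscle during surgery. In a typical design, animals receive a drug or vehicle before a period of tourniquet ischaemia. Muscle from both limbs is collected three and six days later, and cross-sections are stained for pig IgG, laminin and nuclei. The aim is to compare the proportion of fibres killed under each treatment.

Immunoglobulin inside a fibre records a membrane breach, which is not always fatal. A drug that alters membrane stability could therefore change the stained fraction greatly without changing fibre loss.

Survey entire day 3 sections blind, taking the staining threshold and normal size range from each group's uninjured limbs. Positive fibres that are surrounded or invaded by inflammatory cells, and typically small or distorted, are necrotic. Positive fibres of ordinary size and outline, with peripheral nuclei and no adjacent infiltrate, are leaky. Report each per animal as 100 × number in the category / all fibres, listing regenerating and doubtful profiles separately.

Next, examine the matching region at day 6, adding an embryonic myosin stain. Surviving fibres should be full-sized and IgG-negative, with nuclei still at the edge. Replacements should be small, centrally nucleated and positive for embryonic myosin. Fading IgG cannot distinguish them.

Support for widespread survivable leakage comes from limited mouse work, and its occurrence and timing need checking in pigs. If staining stays within the infiltrated lesion, an ordinary count suffices.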